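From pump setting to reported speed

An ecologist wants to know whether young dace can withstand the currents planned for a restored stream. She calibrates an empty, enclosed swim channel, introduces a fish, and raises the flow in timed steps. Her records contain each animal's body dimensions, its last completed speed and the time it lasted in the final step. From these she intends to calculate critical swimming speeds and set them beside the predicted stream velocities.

Her calibration gives the empty-channel speed U. A fish of area A = π × depth × width / 4 blocks a fraction b of the opening, so continuity makes the mean speed beside it U/(1 − b). Local peaks are higher, and confinement alters the stroke even when the tail has clearance. Thus blockage just below the accepted 10% can cost around a fifth of measured performance, most of which standard correction misses. She must shrink b itself. Since b = A/side², the side is √(A/b), with b near 0.02, or at most 0.05. That ceiling is unproven, so she should check it against 2% with matched dace.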